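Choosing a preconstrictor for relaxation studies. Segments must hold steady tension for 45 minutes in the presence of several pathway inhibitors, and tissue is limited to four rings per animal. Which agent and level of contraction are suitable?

I'd start with the thromboxane mimetic U46619, titrated to 50 to 70% of each ring's response to 60 mM KCl. It usually holds tone well for 45 minutes, and the useful range in many arteries is 10 to 100 nM. Stronger contraction masks relaxation, while much weaker contraction tends to drift or oscillate.

1. Spend one animal on a pilot, holding one ring with vehicle and three with your inhibitors for the full 45 minutes. Drift below about 10 to 15% is a reasonable acceptance limit.

2. Incubate with inhibitors for 30 minutes before contracting, then add U46619 in small steps. Its curve is steep and its onset slow, so wait for each plateau before adding more.

3. Match the level of tone across rings by adjusting the concentration. Rings treated with L-NAME or potassium channel blockers often need less. Record the amount used, and avoid topping up once the relaxation curve starts.

4. Use the four rings for a control curve, two inhibitor curves and a time control, rotating channels between animals. Once stability is established for each condition, the fourth ring can take another inhibitor, but keep a control curve for every animal.

5. Run one curve per ring, because U46619 washes out slowly, and finish with 100 µM papaverine to define full relaxation.

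Phenylephrine, at roughly 0.3 to 3 µM, is better if you need repeated curves or are studying prostanoids or anything that might block thromboxane receptors. It works well in rat aorta, but can fade or oscillate in small arteries and is poor in many cerebral and coronary vessels. KCl at 30 to 40 mM is very steady, but suppresses relaxation through hyperpolarization, so it only suits studies of other pathways.

U46619 depends heavily on Rho kinase, so inhibitors of that pathway, PKC or calcium entry may prevent a plateau. If that happens, try combining it with a little phenylephrine in all groups.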